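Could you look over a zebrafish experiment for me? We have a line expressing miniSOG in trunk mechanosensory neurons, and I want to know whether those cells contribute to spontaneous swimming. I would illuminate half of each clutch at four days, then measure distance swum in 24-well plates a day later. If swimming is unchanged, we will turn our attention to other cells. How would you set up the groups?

Most people would compare illuminated carriers with their unilluminated clutchmates and stop there. That assumes the unilluminated fish are healthy. In C. elegans, miniSOG expression in touch neurons can leave animals crawling poorly even in darkness, so two impaired groups could look alike. This is documented in just one worm strain, with mixed results across labs. For your fish it is an open question, and a few extra wells will answer it.

1. Raise carriers, transgene-free clutchmates and unrelated wild type under identical conditions, shielded from blue light. The wild type reveals background problems that clutchmates share.
2. Mix the groups across each plate, let them settle, and record under infrared light.
3. Include larvae with a known swimming deficit, to show that your setup detects one.
4. Compare distance swum, allowing for clutch and plate.

If the shielded carriers swim as far as both references, go on to illuminate carriers and noncarriers, and track them beside untreated clutchmates. If they swim less than either, keep these neurons on your list and test them with another line or acute silencing.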